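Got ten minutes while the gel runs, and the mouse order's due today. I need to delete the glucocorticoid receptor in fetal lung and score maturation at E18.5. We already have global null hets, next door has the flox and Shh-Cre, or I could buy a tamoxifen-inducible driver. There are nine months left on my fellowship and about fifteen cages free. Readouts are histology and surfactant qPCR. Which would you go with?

I'd use your global null hets, provided the question is whether the lung matures without the receptor. Nulls survive to E18.5, and timed intercrosses give you tissue within a month. That phenotype is already well described, though, and isn't lung specific.

If you need tissue specificity, borrow the flox and Shh-Cre today. Cross Cre-positive flox/+ males to flox/flox females for one mutant in four, with first results in four to five months. The catch is that Shh-Cre targets epithelium, while much of the receptor's effect on maturation is mesenchymal, so the phenotype may be mild. For mesenchyme, order Dermo1-Cre, if available live.

Skip the inducible driver, since it costs time and tamoxifen can disrupt pregnancy. I'd give five cages to the nulls now and ten to the conditional cross if you need it.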